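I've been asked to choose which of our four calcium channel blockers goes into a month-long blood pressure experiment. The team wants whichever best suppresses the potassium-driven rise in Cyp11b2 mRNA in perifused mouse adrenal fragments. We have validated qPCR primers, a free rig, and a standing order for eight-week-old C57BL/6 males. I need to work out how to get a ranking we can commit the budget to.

Ordinarily I'd take males to avoid estrous variation, but their fragments show no detectable induction after 90 minutes at 5 mM K+, so I'd be ranking noise. I'll order females, whose Cyp11b2 roughly doubles relative to 3 mM. They'll get potassium-deficient chow overnight, which belongs to the working protocol although its necessity is untested. Evidence for the sex difference is thin, so I'll pilot with vehicle, holding one gland at 3 mM and raising its partner to 5 mM. Once I see about a one-cycle shift, I can start ranking blockers.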